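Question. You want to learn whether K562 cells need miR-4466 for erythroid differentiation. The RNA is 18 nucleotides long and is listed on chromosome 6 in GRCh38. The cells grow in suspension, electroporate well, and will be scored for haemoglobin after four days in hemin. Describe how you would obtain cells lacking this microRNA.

Model answer. The target's location rests on few bases and a reference with gaps. Under those conditions, a product of unassembled DNA can be attributed to an identical stretch elsewhere. Here the gaps include most ribosomal DNA, so editing the listed gene might spare the supply, and normal differentiation would be misread as showing that the RNA is dispensable.

In fact, miR-4466 also matches the 5′ external transcribed spacer of the ribosomal repeats. They are a possible second source, though unproven: laboratories disagree about such RNAs, and whether this one survives deletion is unknown.

I would search a telomere-to-telomere assembly with the mature sequence, then compare candidates using reads extending into their differing flanks, keeping multimappers and ribosomal reads. Next I would delete the chromosome 6 hairpin as a test, confirm clones by sequencing, and measure mature RNA against parental cells and a target-free synthetic RNA pool. Only clones falling to that blank would count as lacking miR-4466.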